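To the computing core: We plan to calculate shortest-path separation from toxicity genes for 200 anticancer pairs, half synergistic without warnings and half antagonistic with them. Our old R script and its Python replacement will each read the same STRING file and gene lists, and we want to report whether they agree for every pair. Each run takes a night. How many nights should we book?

Reply: These pairs may differ in traits that move the score regardless of toxicity, which can make one group look falsely dangerous. Indeed, synergistic pairs without warnings tend to fall closer to both toxicity and disease genes, perhaps because their targets are more numerous or central. A risk comparison would be better served by network propagation and enrichment, except for heart and nerve toxicity.

That error, however, requires comparing different pairs and giving the gap a biological meaning. You are comparing each pair with itself. Any pull from its targets enters both programs equally, and cannot make two correct calculations disagree.

Book two nights, one per program. The calculation is deterministic, so it needs no replicates. Subtract the outputs pair by pair, and report any difference beyond rounding error.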